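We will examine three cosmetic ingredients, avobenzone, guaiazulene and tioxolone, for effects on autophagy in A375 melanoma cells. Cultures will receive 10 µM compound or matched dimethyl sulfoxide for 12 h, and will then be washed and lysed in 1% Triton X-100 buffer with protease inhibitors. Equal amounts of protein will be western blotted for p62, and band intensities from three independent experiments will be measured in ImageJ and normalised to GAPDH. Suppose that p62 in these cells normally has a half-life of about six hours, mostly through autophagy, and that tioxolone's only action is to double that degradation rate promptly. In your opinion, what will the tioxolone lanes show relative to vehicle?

I picture the p62 pool before treatment, with synthesis balancing removal and each molecule having a half-life of six hours. Tioxolone arrives and the half-life promptly drops to about three hours. The cell keeps making p62 at the same rate, so the pool heads towards half its original size. The excess above that new level halves every three hours, leaving 75% of the starting amount at three hours, 63% at six and 53% at twelve. The vehicle cells stay near their steady state.

Could synthesis change along the way? A fall in p62 messenger RNA would mimic faster clearance, and that would matter for an unknown compound, but here the drug's only action is specified to be on degradation. The cell might also replenish p62, as it does in prolonged starvation, but it would need to nearly double production to erase the drop. These cells remain in their growth medium, and I have no reason to assume such a response.

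Then I follow the protein through harvest. A wash lasting minutes is too short to reset a pool that turns over in hours. Triton can leave aggregated p62 in the pellet, so the blot mainly reports the soluble pool. That would mislead if treatment substantially changed the insoluble fraction, but simply speeding clearance gives little reason for a shift large enough to hide a halving. GAPDH is abundant and long-lived, so it should remain a reasonable reference.

I expect the tioxolone lanes to show clearly weaker p62 bands, at roughly 55% of vehicle after normalisation to GAPDH. If only the autophagic share of degradation doubles, the figure will be slightly higher, around 60%. Twelve hours is long enough to see nearly the full decrease.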